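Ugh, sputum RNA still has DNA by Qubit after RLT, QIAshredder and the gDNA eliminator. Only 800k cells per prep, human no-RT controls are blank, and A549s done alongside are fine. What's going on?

It's most likely bacterial DNA, which your human no-RT controls can't see and the A549s don't have. Tough bacteria probably survive RLT and the QIAshredder, and the eliminator only catches released DNA.

Next time, break them first. Vortex in 350 to 600 µL RLT Plus with mixed 0.5 and 1.0 mm ceramic beads for 5 minutes, spin at 12,000 g for 1 minute, and load the supernatant onto the eliminator, skipping DNase.

1. Run a no-RT 16S qPCR on a sample split with and without beads, beside extraction and water blanks. Beads should bring the signal near the blanks, though heavily infected sputum may not clear.
2. If 16S is at background even without beads, suspect RNA cross-reading in the Qubit DNA assay, especially if the sputum RNA is more concentrated than the A549 RNA.

For human RT-qPCR, blank no-RT controls mean you can use existing preps, setting input by Qubit RNA. For sequencing or bacterial targets, try TURBO DNase and a cleanup, then recheck 16S. Clearance can take several rounds and damage RNA, so re-extract with beads if you can.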